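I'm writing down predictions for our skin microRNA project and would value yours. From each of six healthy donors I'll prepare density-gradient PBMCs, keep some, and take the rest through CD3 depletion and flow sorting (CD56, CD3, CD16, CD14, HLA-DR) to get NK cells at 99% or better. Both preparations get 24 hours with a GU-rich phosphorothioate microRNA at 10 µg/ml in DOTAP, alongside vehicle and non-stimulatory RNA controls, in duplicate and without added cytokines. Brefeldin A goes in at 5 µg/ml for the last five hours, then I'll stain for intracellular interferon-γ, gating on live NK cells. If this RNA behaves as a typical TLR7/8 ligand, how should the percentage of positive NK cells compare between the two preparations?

The stain reports interferon-γ accumulated inside NK cells during the last five hours, whatever prompted it. A GU-rich RNA in DOTAP mainly activates monocytes and dendritic cells, whose IL-12, IL-18 and type I interferon then drive NK cells. I would therefore expect a PBMC response even if NK cells never sensed the RNA. Brefeldin arrives after nineteen hours, leaving ample time for that relay.

I wonder whether staining and sorting could silence the purified cells. They would have to lose nearly all responsiveness, yet sorted NK cells ordinarily respond well to cytokines, so that seems unlikely. A separate IL-12 plus IL-18 well would confirm their competence. Could residual accessory cells sustain a response instead? At 99% purity, with CD14 and HLA-DR in the sort, I would expect a trace at most.

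I predict a clearly higher percentage of positive NK cells in PBMCs, varying in size between donors, with purified NK cells at or near their vehicle and control RNA backgrounds. That would show dependence on accessory cells, although it would not exclude direct sensing that also needs cytokine help.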